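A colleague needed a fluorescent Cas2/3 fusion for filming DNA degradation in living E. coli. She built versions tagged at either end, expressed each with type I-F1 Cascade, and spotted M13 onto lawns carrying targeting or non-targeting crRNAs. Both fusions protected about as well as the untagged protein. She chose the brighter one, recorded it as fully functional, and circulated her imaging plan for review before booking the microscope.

Review: The tag may have inactivated the enzyme without changing these lawns, because Cascade by itself can prevent M13 plaques. Before imaging, she should compare both fusions, untagged Cas2/3 and Cascade alone by transformation, keeping the targeting crRNA throughout. Each strain receives either a multicopy plasmid carrying the protospacer and PAM or a non-target control, under induction and full plasmid selection. She should calculate the non-target to target ratio of colonies per microgram in three independent runs. Since Cascade also excludes plasmids partially, a usable fusion must clearly outperform Cascade alone and should approach the untagged protein.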